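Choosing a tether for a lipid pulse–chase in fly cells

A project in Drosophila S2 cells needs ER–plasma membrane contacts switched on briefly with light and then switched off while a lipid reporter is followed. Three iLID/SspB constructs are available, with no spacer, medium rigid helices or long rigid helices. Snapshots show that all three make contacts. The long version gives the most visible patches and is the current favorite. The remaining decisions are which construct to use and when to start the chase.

Use the shortest tether that admits the proteins you need, and time the chase from its measured recovery.

In mammalian cells, longer rigid spacers make contacts assemble faster and grow broader, but those contacts also clear more slowly and less completely. The most visible construct is thus the likeliest to keep the membranes joined during your chase. Expecting it to release early because its binding partners are more dilute gives the wrong ranking. This trend rests on just three lengths and is not established in fly cells, so check it as follows.

1. Estimate each gap by adding the dimerizer's span to about 0.15 nm per helical residue, counting both membranes.
2. Compare equally expressing cells under the same light dose. High expression can imitate a long spacer by enlarging patches, and brighter light accelerates both phases.
3. Acquire a baseline, the pulse and a recovery period under non-activating illumination. Allow tens of minutes, continuing until the trace is flat.
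4. Apply a top-hat filter and Otsu threshold to the plasma membrane partner's images, discarding pre-existing intracellular spots. Measure area fraction A, mean size and density. The ER channel contains misleading structures, and raw TIRF brightness varies with gap width.
5. Describe the rise with A(t) = A₀ + ΔA(1 − exp(−k_on·t)) and the decline with A(t) = P + (A_peak − P)exp(−k_off·t). Let the plateau P float independently of the baseline A₀.
6. Rank the constructs by recovery half-time, ln2/k_off, and by the fraction left over, (P − A₀)/(A_peak − A₀). These two numbers decide whether a clean chase is possible.
7. Test directly whether your proteins enter the contacts. Narrow gaps can exclude proteins such as STIM1 and Kv2.1, while MAPPER labels contacts across these spacings and gives no warning.

Treat contacts as switched off only once their area is back at baseline.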